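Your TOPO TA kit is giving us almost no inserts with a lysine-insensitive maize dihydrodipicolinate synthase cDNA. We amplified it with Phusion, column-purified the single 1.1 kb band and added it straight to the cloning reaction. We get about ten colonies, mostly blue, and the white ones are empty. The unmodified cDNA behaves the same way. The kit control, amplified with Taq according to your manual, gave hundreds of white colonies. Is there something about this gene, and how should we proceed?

The gene is very unlikely to be the problem. Phusion leaves blunt ends, whereas the TOPO TA vector needs the single 3′ A overhangs that Taq adds. Your Taq-amplified control shows that the vector and cells work, and the identical failure of both cDNAs fits their shared polymerase.

You can rescue the purified product by A-tailing it. Set up 20 µL containing about 100 to 300 ng of DNA, 1× Taq buffer with magnesium, 0.2 mM dATP and 1 unit of standard Taq, and incubate at 72 °C for 15 to 20 minutes. Ordinary dNTP mix also works, and a hot-start Taq needs its activation step first. Always purify before tailing, as you have here, because residual Phusion removes the overhangs.

Use the product the same day, since the overhangs are lost on storage. Combine 1 to 2 µL with 1 µL of salt solution, bring to 5 µL with water and add 1 µL of vector. Leave it for 15 to 30 minutes at room temperature, then transform 2 µL into chemically competent cells. Screen six to eight white or pale blue colonies with M13 primers, expecting about 1.3 kb from positives and about 0.2 kb from empty vector. Inserts go in either way round, so sequence from both ends to confirm the orientation and your mutation.

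If you clone Phusion products regularly, a Zero Blunt TOPO kit accepts them directly. With either kit, the primers must lack 5′ phosphates, which block TOPO joining. That is worth checking if yours were also used for mutagenesis.

If yields remain low after tailing, gel-purify the band under blue light to remove primer dimers and tail it again. Alternatively, reamplify with a high-fidelity Taq blend that leaves A overhangs, adding 3 to 5% DMSO if the maize template is GC-rich. If your PCR template was an ampicillin-resistant plasmid, select on kanamycin where your TOPO vector allows it, to exclude carryover.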